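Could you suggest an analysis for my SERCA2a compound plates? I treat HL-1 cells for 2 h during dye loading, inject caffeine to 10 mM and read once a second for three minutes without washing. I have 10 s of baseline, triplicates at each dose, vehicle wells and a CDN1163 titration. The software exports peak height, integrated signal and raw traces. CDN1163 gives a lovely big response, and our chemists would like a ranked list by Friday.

The usual choice is to report everything as a percentage of CDN1163, but that could shortchange your best compounds. Besides increasing release, CDN1163 can prolong a half-decay of a few seconds to many tens of seconds. That swells the integral and possibly the peak, whereas other activators can increase release without the long tail.

Work from the raw traces. Take peak minus baseline as ΔF, divide by the plate's mean vehicle ΔF and multiply by 100. Then find how long each well takes to fall halfway from peak to baseline, giving a lower bound if the recording ends first.

Plot both numbers against concentration. Set aside doses that more than double the vehicle time, adjusting this unvalidated threshold to your triplicate scatter. Rank what remains by maximal amplitude, adding EC₅₀ where curves plateau. Keep CDN1163 as evidence that the cells responded.

Slower Na⁺/Ca²⁺ exchange might explain long tails, but your traces cannot prove it. Tell the chemists that the ranking awaits confirmation in a microsomal ATPase assay.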